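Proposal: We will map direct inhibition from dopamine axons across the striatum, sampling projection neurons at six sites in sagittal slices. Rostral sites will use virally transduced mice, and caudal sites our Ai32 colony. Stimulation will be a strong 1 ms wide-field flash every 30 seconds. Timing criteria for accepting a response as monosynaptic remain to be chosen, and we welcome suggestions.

Review: One classification will span two ways of starting the signal. Any fixed overhead belonging to one method carries its measurements toward a cutoff without making them less repeatable.

Ai32 can impose that overhead, probably because lower expression slows the approach to threshold. A latency limit based on virus could reject direct caudal responses and invent a regional gradient. Relaxing the jitter limit to compensate could admit indirect ones.

With this stimulus, expect reporter responses to be later but about equally precise. Set a separate latency window for each route, using an established monosynaptic connection recorded with that route and the same light. Keep one strict jitter criterion for both, calculated as each cell's standard deviation of single-sweep onsets. Accept responses that match their own reference and show low jitter.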